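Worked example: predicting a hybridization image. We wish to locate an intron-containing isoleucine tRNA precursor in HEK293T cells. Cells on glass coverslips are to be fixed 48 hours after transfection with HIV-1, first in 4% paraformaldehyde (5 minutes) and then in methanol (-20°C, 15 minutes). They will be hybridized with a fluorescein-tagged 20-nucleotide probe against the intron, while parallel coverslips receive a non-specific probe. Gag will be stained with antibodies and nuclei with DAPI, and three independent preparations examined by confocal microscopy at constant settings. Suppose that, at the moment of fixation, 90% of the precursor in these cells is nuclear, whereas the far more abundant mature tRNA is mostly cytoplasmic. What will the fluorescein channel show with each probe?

If I imagine getting a misleading image despite a clean control probe, my first suspect is binding to mature tRNA, which a non-specific sequence could never reveal. Even slight cross-reaction with such an abundant species could light up the cytoplasm. But this probe lies in the intron, which mature tRNA has lost, so there is no substantial stretch for it to pair with.

Next I wonder whether HIV-1 transfection moves the precursor. That could matter when extrapolating to untreated cells, but the 90% nuclear figure describes these very cells at fixation, so any shift is already included.

The other thing a negative control cannot show me is whether enough signal survives. A short RNA can partly wash out after brief fixation, and one fluorescein per probe is dim. Still, crosslinking comes before methanol, a monolayer is penetrated quickly, and nuclear precursors are largely protein-bound, which helps retain them. Nuclear retention would have to be about nine times worse than cytoplasmic retention just to equalize the two pools, which seems unlikely. Weak contrast is much more plausible, so I would read a blank image as a sensitivity problem and try a brighter or amplified label.

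I expect the intron probe to give modest, predominantly nuclear fluorescence within the DAPI outline, possibly with brighter foci, and cytoplasm close to background. The mature tRNA should stay unlabelled. At the same settings, the non-specific probe should show only faint background and autofluorescence, without nuclear enrichment.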